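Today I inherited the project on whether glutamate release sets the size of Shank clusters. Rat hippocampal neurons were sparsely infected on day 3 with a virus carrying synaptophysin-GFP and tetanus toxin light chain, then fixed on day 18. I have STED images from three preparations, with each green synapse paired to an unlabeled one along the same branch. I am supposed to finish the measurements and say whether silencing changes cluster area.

Before measuring, I need a reason to believe that the unlabeled partners were releasing. Darkness is not enough. One toxin molecule cuts many VAMP2 molecules, whereas seeing a terminal takes many GFP molecules. A weakly expressing axon could be both invisible and silent, and throwing out dim terminals would leave it in my controls. If a third of the partners are like that, I lose about a third of the difference, regardless of sample size.

So the main job is a new control group. In each preparation, I will infect sisters on the same day with either our virus or matched synaptophysin-GFP alone, aiming for equally sparse labeling. On both sides I will take only synapses with an unmistakable green terminal, which also matches whichever neuron types the virus favors. The receiving cell must have no somatic or dendritic GFP, to make postsynaptic toxin less likely.

I also want to know what the old images are worth. Unseen cleavage has only qualitative support from one culture system, so I should measure it here. I will stain parallel coverslips for bassoon and uncleaved VAMP2 and choose terminals with VAMP2 switched off. Then I will score the fraction lacking VAMP2 among dark terminals in toxin cultures (q), green terminals there (s), and terminals in toxin-free cultures (b). The silent fraction of partners is f ≈ (q − b)/(s − b). If it is clearly small, the old pairs are usable. Until then a null is inconclusive, although contamination alone would not explain away a difference.

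Depolarization-evoked FM loading will tell me whether release is blocked. If we make a developmental claim, I must test before synaptogenesis too.

Coverslips will be my treated units, blocked by preparation. I will also compare overall activity with calcium imaging, since separate networks can diverge and the sister comparison cannot by itself establish a synapse-specific effect.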